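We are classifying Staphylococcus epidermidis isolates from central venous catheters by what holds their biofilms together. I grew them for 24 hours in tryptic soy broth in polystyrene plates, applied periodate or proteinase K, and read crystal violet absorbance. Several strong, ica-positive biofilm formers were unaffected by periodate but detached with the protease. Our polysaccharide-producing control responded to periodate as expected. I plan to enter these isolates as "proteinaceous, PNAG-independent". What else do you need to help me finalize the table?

Treat those biofilms with dispersin B before assigning them. It cuts PNAG, whereas periodate probably just opens the sugar rings and can leave a PNAG-dependent film attached while clearing your control. Protease sensitivity does not settle things, because both components can be necessary.

1. Give washed wells 20 µg/ml dispersin B for 30 minutes at 30°C. Repeat your two treatments alongside, with matched buffers and known PNAG-dependent and PNAG-independent strains.
2. Stain, subtract blanks and compare 100 × (1 − treated/control) with replicate variation.
3. Boil equal cell amounts for five minutes in 0.5 M EDTA, digest the supernatants with proteinase K, and dot blot for PNAG.

Enter "mixed" when both enzymes detach the film. Reserve your proposed label for protease-only detachment with a negative blot. With a positive blot, write "PNAG present, structural role not shown".

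Labs vary, and some see no periodate resistance, so check whether any of your blot-positive isolates resist periodate yet yield to dispersin B. Until then, enter "protein contributes; PNAG undetermined, possibly mixed".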